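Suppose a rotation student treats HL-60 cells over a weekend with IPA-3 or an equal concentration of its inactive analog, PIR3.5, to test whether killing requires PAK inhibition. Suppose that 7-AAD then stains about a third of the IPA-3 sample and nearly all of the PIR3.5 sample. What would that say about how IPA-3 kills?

Calling IPA-3 off-target would confuse two different toxicities. Each count reflects baseline death plus that compound's own effects, so subtraction isolates PAK only if their side effects match, which they need not. At 20 μM for 48 hours, PIR3.5 is mild in most leukemia lines but, for unknown reasons, kills about 90% of HL-60 cells, versus about 30% for IPA-3. The result therefore leaves the mechanism open. Run both beside DMSO from one culture, with a second PIR3.5 lot. If the analog still kills, drop it and use an unrelated PAK inhibitor and genetic depletion.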